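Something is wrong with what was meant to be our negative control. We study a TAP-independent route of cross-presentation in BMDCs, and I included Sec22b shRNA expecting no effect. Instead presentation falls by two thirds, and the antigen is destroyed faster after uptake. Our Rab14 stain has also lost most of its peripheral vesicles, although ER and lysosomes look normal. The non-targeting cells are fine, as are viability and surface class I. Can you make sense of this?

Sec22b isn't a safe negative control. Its knockdown can deplete IRAP/syntaxin 6 storage endosomes while ER and lysosomes look normal.

- My best bet is loss of these endosomes, which also carry Rab14. They slow phagosome maturation, so losing them could speed antigen destruction and impair TAP-independent presentation too. That causal link is unproven, and your result needn't imply ER involvement.
- An off-target effect is also plausible, since Sec22b shRNA can impair cross-presentation independently of Sec22b.

Blot for Sec22b and Rab14. Co-stain Sec22b with IRAP and syntaxin 6, and plot each against residual Sec22b per cell. Both falling with Sec22b supports endosome loss, while normal staining suggests displaced Rab14. Then test a second hairpin and shRNA-resistant Sec22b. Rescue of both endosomes and presentation would establish specificity, while a persisting hairpin effect in knockout cells would show it is off-target. Restoration by titrated leupeptin would implicate excess proteolysis.

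Meanwhile, use TAP1-deficient BMDCs to establish TAP independence, allowing for their low surface class I.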